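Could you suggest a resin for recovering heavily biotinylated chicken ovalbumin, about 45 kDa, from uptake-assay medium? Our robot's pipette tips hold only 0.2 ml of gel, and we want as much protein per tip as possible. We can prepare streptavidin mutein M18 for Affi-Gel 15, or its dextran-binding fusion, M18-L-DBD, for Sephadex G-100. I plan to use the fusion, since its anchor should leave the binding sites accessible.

Most people would try the oriented fusion first, but accessible sites help little when there are few of them. With heavily biotinylated bovine serum albumin (BSA), amine-coupled M18 Affi-Gel holds about twice as much per millilitre, because Sephadex fills up at roughly 5 nmol of fusion tetramer per ml. That ranking is unproven for ovalbumin, so use it as your starting point and check it.

1. Amine-couple 1 mg of M18 per ml of Affi-Gel 15. Complete coupling gives about 15 nmol of tetramer per ml.
2. Estimate capacity in mg/ml as tetramer density in nmol/ml × targets per tetramer × kDa ÷ 1,000. Provisionally allowing one ovalbumin per tetramer gives about 0.68 mg/ml, or 135 µg per tip. The fusion would need three per tetramer to match that.
3. Overload one tip and a ligand-free blank for the robot's normal contact time. Subtract flow-through and wash protein from the input, correct for the blank, and measure the eluate to confirm recovery.

Pack the tips with Affi-Gel and program a load below the measured capacity.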